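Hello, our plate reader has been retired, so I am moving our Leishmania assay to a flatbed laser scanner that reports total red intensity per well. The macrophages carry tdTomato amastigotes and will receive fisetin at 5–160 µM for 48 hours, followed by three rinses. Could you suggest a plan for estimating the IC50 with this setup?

Take the IC50 from parallel chamber slides. At tens of micromolar, fisetin can leave red background despite rinsing and blank subtraction, and a scanner would total that light as surviving parasites.

Fix the slides, stain with Giemsa, and count amastigotes in 200–500 macrophages per culture. Multiply percent infected by mean amastigotes per infected cell, then fit 100 × (1 − treated index/vehicle index) against dose.

Your scanner's interference threshold is unknown. Keep its readings only where rinsed, treated, uninfected cells match vehicle background and infected wells do not brighten with dose.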